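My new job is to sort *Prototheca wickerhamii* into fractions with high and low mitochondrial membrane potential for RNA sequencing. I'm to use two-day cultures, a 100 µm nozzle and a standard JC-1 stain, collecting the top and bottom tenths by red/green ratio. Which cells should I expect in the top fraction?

The tubes would be named for a property that I never measure directly. A stand-in borrowed from other cell types can order things differently in a new one, and every later analysis then carries the wrong labels without complaint.

I'd naturally call the reddest cells highly polarized. If they were actually stressed, I would present their transcripts as the signature of vigorous mitochondria.

In this species the depolarizer CCCP can raise the ratio. The evidence is sparse and the cause unknown, so I can neither predict the fraction's contents nor swap the labels.

Before booking the sorter, I'll stain vehicle and a CCCP series together and compare background-corrected ratios. I need a clear fall with CCCP, then agreement from a second probe with its own successful uncoupler control. Failing that, I'll label the tubes "high ratio" and "low ratio" and make no claim about their potential.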